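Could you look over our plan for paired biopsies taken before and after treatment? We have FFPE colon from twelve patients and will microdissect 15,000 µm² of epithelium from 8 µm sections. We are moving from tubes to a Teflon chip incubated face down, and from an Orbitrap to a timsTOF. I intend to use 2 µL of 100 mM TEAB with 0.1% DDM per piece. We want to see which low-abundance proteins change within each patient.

A tiny volume of strong buffer with DDM is the familiar choice because it limits losses to plastic, but it transfers poorly to droplets hanging from Teflon. There is probably little adsorption on that small contact patch, and detergent reduces the surface tension supporting the drop. Expect the most identifications without DDM and fewer with each increase. Adding it after heating also hurts, and changing spectrometer does not alter what happens in the droplet.

I would proceed as follows.

1. Give each piece 13 µL of plain 25 mM TEAB. Open drops lose around 0.13 µL a minute, so if you cut directly into buffer, dispense 15 µL and finish within 40 minutes.
2. Turn the chip over onto a prechilled 96-well plate, enclosing each drop in its own humid well.
3. Decrosslink for 40 minutes on a 90 °C block with its lid off, then allow five minutes of cooling.
4. Pipette in 2.5 µL of trypsin/Lys-C at 10 ng/µL and let the drops hang at 37 °C for an hour. They should stay attached and shrink by only about 1 µL.
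5. Acidify with 1 µL of 10% formic acid, then centrifuge into conditioned C18 tips for one minute at 800 × g.
6. Acquire your data and turn off fixed cysteine alkylation in the search.

Carry reagent and empty-membrane blanks throughout, as these alone can give several hundred protein groups.

The support for omitting DDM is narrow, and experience elsewhere is mixed, so pilot it on spare colon. Try zero, 0.02% and 0.1% on at least five matched regions apiece. Search each condition by itself and compare identifications, coefficients of variation and missed cleavages. If membrane proteins matter, examine them specifically, because a trace of DDM may raise their share while reducing the total. Then use one recipe for every biopsy.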